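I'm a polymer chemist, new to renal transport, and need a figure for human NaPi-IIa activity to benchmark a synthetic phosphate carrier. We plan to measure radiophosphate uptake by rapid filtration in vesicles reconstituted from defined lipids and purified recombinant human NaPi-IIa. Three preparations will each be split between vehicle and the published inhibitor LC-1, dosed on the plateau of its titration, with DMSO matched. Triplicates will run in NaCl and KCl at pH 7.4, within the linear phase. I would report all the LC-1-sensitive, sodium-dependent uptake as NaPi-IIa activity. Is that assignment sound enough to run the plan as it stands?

The assignment would fail if something besides NaPi-IIa took up phosphate in a way that depended on sodium and also responded to LC-1. In kidney membranes or cells, I would need to know the compound's selectivity against NaPi-IIc and the PiT transporters. Your vesicles contain defined lipids and one purified protein, so those routes are absent, and a trace contaminant would need implausibly high activity as well as the same drug sensitivity.

Could the bilayer itself contribute? At pH 7.4 phosphate carries one or two negative charges. Even allowing a permeability of a trillionth of a meter per second, a vesicle of 100 nm radius would take around nine hours to equilibrate, against an assay of seconds to minutes. That small leak, along with binding to filters and lipid, should largely cancel in your subtractions.

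A hydrophobic inhibitor might perturb the membrane and dissipate the sodium gradient, but the uptake lost would still be uptake through NaPi-IIa, since nothing else present couples sodium to phosphate. Underdosing would make you undercount, which working on the plateau addresses, and DMSO is matched. The transporter moves net positive charge and these vesicles are tiny, so voltage and internal sodium can build up quickly. That makes the rate specific to your conditions without changing which protein is responsible, and staying in the linear phase limits the effect of rundown.

Yes, I'm confident the assignment is sound, and I would run the plan as it stands. For each preparation, average the triplicates, take NaCl minus KCl uptake with vehicle, and subtract the same difference with LC-1. Report the mean and spread of the three preparations as NaPi-IIa activity under your assay conditions.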